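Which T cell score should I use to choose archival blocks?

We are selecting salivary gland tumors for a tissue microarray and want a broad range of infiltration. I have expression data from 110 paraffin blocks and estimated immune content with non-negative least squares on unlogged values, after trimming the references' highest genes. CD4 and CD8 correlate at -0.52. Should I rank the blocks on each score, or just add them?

Refit before doing either. A gene can be ordinary in your references yet huge in tumors, where it dominates squared error and makes similar subsets trade signal.

Take the top-expressed signature gene from each block, pool those names, and exclude them from every sample and the reference. Fit again, repeating until r is above -0.3, then rank on those estimates. Add the subsets only if this fails or exhausts their distinguishing markers.

Report the exclusions and both correlations. The threshold is a rule of thumb with unproven accuracy gains, so check some blocks by CD4 and CD8 staining.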